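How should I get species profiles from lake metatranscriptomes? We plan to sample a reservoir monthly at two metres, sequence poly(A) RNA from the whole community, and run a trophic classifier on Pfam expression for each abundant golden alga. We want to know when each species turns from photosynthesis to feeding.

Best answer: Sorting mixed transcripts into species requires a choice that you make once and every sample inherits. Resampling leaves such choices untouched, so results look firmer than they are. In brain imaging, the neural network layer that best matches an auditory region can replicate across listeners, yet change with the comparison metric.

Your inherited choice is the reference database. Genes that it lacks probably look unexpressed, which could invent a feeding season or hide one. For coastal dinoflagellates, the database can decide whether a switch appears at all. For golden algae that is a suspicion, so test it.

Search your proteins separately against two databases, such as EukProt and PhyloDB, with identical settings, after checking that they cover your species. Classify both sets of bins. Then sum each bin's expression by KEGG pathway, and compare photosynthesis with digestion across months. Report only switches that appear with both databases and fit the pathways, and list the others as unresolved.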